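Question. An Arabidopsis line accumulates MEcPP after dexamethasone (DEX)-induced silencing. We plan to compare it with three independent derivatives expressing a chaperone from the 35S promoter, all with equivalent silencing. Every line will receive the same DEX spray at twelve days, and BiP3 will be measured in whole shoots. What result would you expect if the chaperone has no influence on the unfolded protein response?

Model answer. Insertion effects are the obvious concern, but three independent lines are unlikely to share one.

The design compares an added protein with its absence, which misleads when the treatment used to supply the protein also changes the readout. With estradiol-inducible transgenes, for instance, estradiol itself can dampen MEcPP-triggered BiP3 induction, so the parent must receive both inducers from the outset.

That false relief requires a chemical given only to the overexpressing group. The 35S promoter is constitutive, so no plant receives estradiol, and DEX is common to all. An ineffective chaperone should therefore leave BiP3 similar across the four lines. Run them together as planned, normalize to a reference gene, and compare each derivative directly with the parent.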